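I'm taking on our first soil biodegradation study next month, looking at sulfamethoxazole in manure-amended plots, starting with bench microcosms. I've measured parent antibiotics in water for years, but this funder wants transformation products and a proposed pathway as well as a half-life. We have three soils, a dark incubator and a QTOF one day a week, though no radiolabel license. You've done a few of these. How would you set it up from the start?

I'd run two parallel sets of microcosms modeled on OECD 307, a low dose for half-lives and a high dose for products. Carbon-13 labeled sulfamethoxazole gives you a tracer without a license.

1. Sieve fresh soils to 2 mm and preincubate for one to two weeks at 20 °C and about 50% of water holding capacity. Screen soil and manure for background sulfonamides.

2. Validate the extraction now. Start with 5 g of soil, sonicated repeatedly in acetonitrile and EDTA-McIlvaine buffer, then dilute for HLB cleanup. Add sulfamethoxazole-d4 at extraction and aim for at least 70% recovery.

3. Spike through the manure at a field-realistic loading, giving about 0.5 mg/kg soil for kinetics and 10 mg/kg for products. Keep the high dose out of your half-lives, since it can inhibit microbes.

4. Give a few small high-dose jars equal amounts of unlabeled and phenyl-labeled compound. Products retaining that ring appear as doublets 6.020 Da apart.

5. Sacrifice triplicate, vented 20 g jars on days 0, 1, 3, 7, 14, 28, 56 and 90, replacing water weekly. Include sterile, manure-free and unspiked controls at fewer times.

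6. Freeze extracts and batch them on your QTOF day, using both polarities and a pooled QC. Buy N4-acetylsulfamethoxazole, 4-nitrosulfamethoxazole and 3-amino-5-methylisoxazole as standards, noting that the last won't carry the label.

7. Compare first-order and biphasic fits. Build the pathway from spectra and time courses, state each identification's confidence, and test key steps by dosing soil with the intermediates.

Report a dissipation half-life, because much of the early loss is usually to nonextractable residues, especially with manure. Expect an incomplete mass balance, and watch for acetyl and nitro products reverting to parent.

If the label is too expensive, screen against enviPath predictions and your unspiked controls. If the funder wants mineralization, send headspace from sealed, labeled jars to an isotope ratio lab.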